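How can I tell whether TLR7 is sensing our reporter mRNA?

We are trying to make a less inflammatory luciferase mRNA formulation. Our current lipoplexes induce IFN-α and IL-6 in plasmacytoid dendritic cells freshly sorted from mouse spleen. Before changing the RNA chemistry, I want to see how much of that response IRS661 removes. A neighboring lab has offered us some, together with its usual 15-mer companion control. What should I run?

Most people would use the borrowed pair and trust the control once it left mRNA-driven IFN-α unchanged. That check can pass with an active control. At 1 µM, this 15-mer can induce IL-6 and IFN-α on its own and amplify agonist-driven IL-6, with little change in agonist-driven IFN-α. You could then overestimate inhibition. Endotoxin-free material is unlikely to solve it.

The evidence is limited, the mechanism is unknown, and splenic cells may differ from marrow-derived ones. These steps will give you a control you can trust in your system.

1. Obtain a scramble of IRS661 with the same 20 bases and a full phosphorothioate backbone. Break up the 5′ inhibitory motif without introducing CpGs or strings of guanines. Choose a previously tested scramble or screen two, because shuffling does not guarantee inactivity.

2. Dose the scramble and IRS661 equally, beginning at 1 µM. Any increase calls for fresh validation.

3. Set up nine conditions by crossing vehicle, scramble and IRS661 with medium, empty lipid and mRNA lipoplexes. Keep the wells without mRNA even if cells are scarce, because they show what the oligo does unaided.

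4. Read IL-6, IFN-α and anything else you intend to report in all nine, across independent cell preparations.

5. Require the scramble to sit at baseline without mRNA. With mRNA, its ratio to vehicle should be close to one, with uncertainty well below the effect you hope to detect. Replace it if it stimulates. Titrate it down if it suppresses, as the backbone can at higher doses.

6. Subtract the unstimulated vehicle value from each response and compute inhibition as 1 − (IRS661 response / vehicle response). Repeat with the scramble in the denominator. If the estimates disagree, sort out the control before making decisions about your RNA.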